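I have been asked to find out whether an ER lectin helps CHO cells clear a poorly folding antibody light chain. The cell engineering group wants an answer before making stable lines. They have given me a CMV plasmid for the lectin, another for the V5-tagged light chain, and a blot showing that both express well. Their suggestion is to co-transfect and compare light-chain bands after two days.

My first concern is how much light chain each cell will make. The lectin can only deliver it, while the hamster cell's own factors must ubiquitinate and extract it. If CMV output exceeds their capacity, I could see plenty of lectin, good binding and almost no loss. More lectin would not rescue that.

So I will start by moving the light chain to a weaker promoter, keeping CMV for the lectin. SFFV U3 is a candidate, but its support is qualitative, from one effector and substrate family in HeLa, with saturation only inferred. I must check that it really is weaker in CHO. Using less CMV plasmid is a poorer fallback, since some cells may still receive too much.

Next I will settle the substrate dose. I will try 50, 100, 250 and 500 ng per well of a six-well plate, topping up to equal DNA with empty vector, and take the lowest dose I can quantify reliably. After that I can titrate the lectin, avoiding an excess that drags down proteins it normally spares.

I also need an unrelated V5-tagged protein in the same vector. My calculation will be:

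Fraction remaining = (light chain with lectin / light chain without) / (control with lectin / control without).

I will compare this across substrate levels. If it shrinks as expression drops, the higher levels were hiding degradation, and I will move to the range where it stops shrinking. If the original CMV design already sits in that range, I can keep it.

Finally, I will run a chase, sampling the medium too, because secretion also removes light chain from cells. I will not report a negative unless a known client of the lectin is degraded under the same conditions. The CMV light chain remains useful for co-immunoprecipitation, although that will only establish binding.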